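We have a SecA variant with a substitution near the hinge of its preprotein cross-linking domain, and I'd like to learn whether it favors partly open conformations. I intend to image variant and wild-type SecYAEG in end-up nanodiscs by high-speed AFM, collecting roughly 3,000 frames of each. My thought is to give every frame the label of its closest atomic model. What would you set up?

I would get the labels from a joint classifier and denoiser. Your complexes move between scan lines, and in simulated images of this system that motion costs static fitting over half its exact-state accuracy. Real motion may be milder, but your question depends on separating neighboring states.

Reserve over a month of cluster time for all-atom dynamics of the transition, plus days of GPU training. Group the snapshots into states and render them with varied tips and poses. In the noisy copies, offset each line from the initial pose with Gaussian standard deviations of 0.9 nm, 2.5° tilt and 5° rotation, capped at 1.2 nm, 5° and 10°. Raise those caps if either protein's frames need it, since the network deteriorates sharply well beyond them.

Train a vision-transformer autoencoder on the clean/noisy pairs, using 100 × mean squared error plus classification cross-entropy. This largely prevents wrong labels on images from the same simulator and structures.

Then feed it stage-subtracted, centered crops, orient each assigned cluster center against the denoised image, and compare the partly open fractions from the network's labels.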